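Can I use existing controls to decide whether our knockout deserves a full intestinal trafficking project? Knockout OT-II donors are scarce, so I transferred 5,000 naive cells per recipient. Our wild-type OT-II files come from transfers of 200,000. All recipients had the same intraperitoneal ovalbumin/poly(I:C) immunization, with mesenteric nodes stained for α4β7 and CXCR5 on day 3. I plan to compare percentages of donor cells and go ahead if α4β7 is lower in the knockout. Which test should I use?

No test can separate genotype from cell number in that design. Wild-type cells alone show more α4β7 positivity on day 3 after 50,000–200,000 are transferred than after 5,000, so an irrelevant gene could look necessary for gut homing. You might suppose that crowding handicaps your controls, but it is their percentage that gets inflated.

Run both genotypes together at 5,000 cells, and add wild-type groups at 50,000 and 200,000. Immunize identically and take nodes on days 3 and 5. Early blood will be too sparse to phenotype at the low dose.

For each day, calculate two differences with confidence intervals. Wild-type high dose minus wild-type low dose estimates the transfer effect. Knockout minus wild-type at 5,000 estimates the gene's effect, and should drive your decision.

The transfer effect disappears by day 5, so unmatched groups could also mimic a knockout that catches up late. Matching CXCR5 frequencies or blood-to-node ratios won't validate the old controls, because neither responds detectably to dose. This pattern is established only for this receptor and regimen, so titrate again if you change either.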